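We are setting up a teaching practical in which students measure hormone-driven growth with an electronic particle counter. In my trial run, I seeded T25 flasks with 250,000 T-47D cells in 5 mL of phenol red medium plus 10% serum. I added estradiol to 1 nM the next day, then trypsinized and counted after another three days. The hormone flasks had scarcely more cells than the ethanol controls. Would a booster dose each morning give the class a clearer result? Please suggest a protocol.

The usual approach is to add hormone to the existing medium and boost it if little happens, but this leaves the cells bathing in their own secretions. Those unidentified factors promote growth and blunt the effect of estradiol, in a flask as in a well. Boosters, a tenfold dose or extra medium are unlikely to rescue the result. Nor should you assume the serum has saturated the receptor, since it provides only about 7 pM estradiol and phenol red adds little activity.

Have the students pour less effort into dosing and put it into removing the old medium every day.

1. Seed 50,000 cells in 5 mL per flask and let them attach overnight.
2. For each treated flask, mix 5 µL of 1 µM estradiol into 5 mL of fresh, warm medium. Give control medium the same amount of ethanol.
3. Aspirate essentially all the seeding medium from one flask at a time. Immediately add the prepared medium along the side opposite the cells.
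4. Do the same every 24 hours until harvest, treating the controls identically.
5. Harvest separate flasks on days two and three, resuspending in equal volumes. Count cell-free diluent as the blank and calculate (treated − blank)/(vehicle − blank).

Before the class, try this at both the new density and your original one, with and without daily changes. Give every combination its own ethanol control, and pick the one whose response persists without the flasks reaching confluence. Expect controls to grow somewhat more slowly when their medium is replaced, and look under the microscope to make sure cells are not being washed away.

That rehearsal matters because the method has been examined in only one laboratory, mostly in multiwell plates. The gain can differ even between subclones, so measure it in the stock your students will use.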